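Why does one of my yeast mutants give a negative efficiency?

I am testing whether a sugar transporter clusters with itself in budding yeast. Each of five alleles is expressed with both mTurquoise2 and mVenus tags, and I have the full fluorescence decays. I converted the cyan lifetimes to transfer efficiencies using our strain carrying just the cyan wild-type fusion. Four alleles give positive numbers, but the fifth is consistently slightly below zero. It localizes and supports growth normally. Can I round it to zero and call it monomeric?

No. Energy transfer shortens the donor lifetime, so a reproducibly negative efficiency suggests that your reference does not match your sample.

You have assumed that all five cyan fusions share one unquenched lifetime. Yet a distant point mutation can be accompanied by a baseline change big enough to cancel the whole FRET signal, and healthy growth does not exclude this. A longer baseline hides transfer, while a shorter one exaggerates it, so your positive mutants need checking too. Evidence on the cause and frequency is thin, but you can test your own strains directly.

**Make a cyan-only strain for every allele, and image it alongside its two-color partner each session.** Keep the compartment and settings the same. Inspect those baselines first. For any that differs beyond replicate variation, sequence the construct and take an emission spectrum. If the emission has moved, reassess bleed-through, detection corrections and the Förster radius.

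Then recompute E = 1 − τ(two-color)/τ(cyan-only) within each allele, with both lifetimes amplitude-weighted.

Calling something monomeric takes more work, because weak FRET can still come from dimers. Cover a broad range of measured donor-to-acceptor ratios, such as 1:1 to 1:40, at low membrane density. Run a non-interacting membrane pair to see what chance proximity contributes.

Next, use pooled membrane photons, since cell averages lack the necessary information. Form ε(t) = fDA(t)/fD(t) from each allele's normalized two-color and cyan-only decays. Allowing for the instrument response, fit (1 − Σxᵢ) + Σxᵢ exp(−kᵢt) with the fewest terms the residuals permit. Here Σxᵢ is the transferring fraction and kᵢ are the rates.

With τD as that allele's baseline, follow Σxᵢ[kᵢτD/(1 + kᵢτD)]/Σxᵢ as acceptor fraction increases. Dimers keep it roughly level while Σxᵢ grows. An increase that crowding cannot explain points to higher oligomers. Subunit counts depend on the model, so back up your interpretation with a pull-down.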